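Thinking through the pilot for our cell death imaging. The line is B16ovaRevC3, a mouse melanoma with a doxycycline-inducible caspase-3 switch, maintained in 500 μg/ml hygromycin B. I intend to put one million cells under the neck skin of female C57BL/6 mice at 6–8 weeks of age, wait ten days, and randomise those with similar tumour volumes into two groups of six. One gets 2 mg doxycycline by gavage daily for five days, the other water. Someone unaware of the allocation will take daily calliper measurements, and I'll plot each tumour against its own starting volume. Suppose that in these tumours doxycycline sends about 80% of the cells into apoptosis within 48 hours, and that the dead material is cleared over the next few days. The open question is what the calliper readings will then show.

Callipers measure everything between their jaws, including living cells, corpses, stroma, fluid and skin. An apoptotic cell initially still occupies space, so readings will lag behind the killing. Because the dead material is then cleared, most of that volume should leave over the following days.

Some bulk stays behind as matrix, melanin-laden macrophages and inflammatory fluid. To conceal the response, this would have to replace most of the lost cell volume. B16 tumours are generally highly cellular with little stroma, so that is unlikely beyond a brief early swelling. Skin thickness also exaggerates small remnants, but the change should be measurable: even halving the volume takes an 8 mm tumour to about 6.3 mm.

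The surviving fifth can meanwhile divide, and some cells may have lost the switch without hygromycin selection. Replacing an 80% loss takes about 2.3 doublings, or roughly five to seven days at an assumed doubling time of two to three days. Growth during the first 48 hours shortens that margin, while continued doxycycline should keep killing responsive cells, and immunity to ovalbumin may add to the loss. Regrowth is therefore likely to limit the depth and duration of regression, but it would not close the gap with controls, which are growing throughout.

The likeliest readings are little change or a slight rise for the first day or two, followed by measurable shrinkage over about days three to five. As a rough estimate, treated tumours may fall to around half their starting volume, with the exact low point depending on clearance and regrowth, while water-treated tumours reach about three or more times theirs. The callipers should thus show a clear response, although later and probably smaller than the 80% cell kill, with regrowth possible afterwards. Imaging of apoptosis itself belongs at about 24–48 hours, before most of the shrinkage.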